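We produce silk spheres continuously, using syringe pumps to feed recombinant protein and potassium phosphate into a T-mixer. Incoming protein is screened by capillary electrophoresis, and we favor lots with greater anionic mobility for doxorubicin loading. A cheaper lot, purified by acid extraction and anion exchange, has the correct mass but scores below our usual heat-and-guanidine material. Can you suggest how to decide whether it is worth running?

Give it a pilot run, because your capillary sees only unassembled protein. Salting-out can invert the order of charge, so an acid lot that bypassed guanidine may screen poorly and still deliver particles with roughly twice the negative potential and approaching double the drug load.

Pump each lot at the same protein concentration and total flow, using a 1:10 ratio of silk to 2 M potassium phosphate at pH 8. Collect and wash the output, take its zeta potential in 10 mM NaCl, and examine it by electron microscopy. For the deciding test, expose 1 mg to 1 ml of 25 µg/ml doxorubicin overnight. Multiply the concentration decrease by the volume and divide by particle mass. A parallel rhodamine B sample helps separate charge effects from added area. Accept lots on this loading result, especially as the pattern is preliminary and needs confirming in your mixer.

If the particles fail your size or smoothness limits, precipitate the feed with ammonium sulfate, redissolve it in 6 M guanidine thiocyanate, and dialyze. Expect the morphology gap to close, but requalify charge and loading, which may or may not follow.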